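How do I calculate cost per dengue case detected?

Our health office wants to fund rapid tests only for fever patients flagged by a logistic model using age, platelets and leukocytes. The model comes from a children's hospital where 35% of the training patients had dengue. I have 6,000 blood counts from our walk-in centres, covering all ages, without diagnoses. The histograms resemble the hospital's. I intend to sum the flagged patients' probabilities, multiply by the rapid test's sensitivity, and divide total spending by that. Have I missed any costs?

The detail that stands out is that none of your 6,000 patients has a diagnosis. Your denominator therefore inherits the hospital's 35%. If it counts twice as many cases as really exist, testing will look twice as cost-effective as it is.

Start by restricting the calculation to ages the model was trained on. It may rank adults little better than chance, and rescaling won't fix that.

Then comes the essential expense, which is measuring local prevalence, π. Use recent, representative laboratory confirmations, or arrange reference testing for a random sample of eligible patients, flagged or not. The sample size for a 95% margin d is 3.84π(1 − π)/d², so about 400 people buys you ±5 percentage points.

You may be offered expectation-maximisation (EM) or confusion-matrix inversion as a free substitute. Both need predictors to be distributed identically across sites within each diagnostic group, which your histograms cannot show. Suppose cases score 0.25 higher than non-cases on average. An unrelated shift of 0.025 then looks like ten points of prevalence, and a bootstrap won't warn you. The plain mean prediction avoids that amplification but drifts towards 35%. Use it as a placeholder, cost several plausible prevalences, and treat EM as a sensitivity check at most.

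Once you have π, multiply each patient's odds, p/(1 − p), by [π/(1 − π)]/(0.35/0.65). Convert back with odds/(1 + odds).

Next, compare deviance and calibration plots for the old and new probabilities, preferably on confirmed patients you set aside. Improvement isn't guaranteed. If the fit is still poor, regress diagnosis on the original log-odds with a logistic model, or retrain.

Finally, pick the flagging threshold from local sensitivity and specificity, and do your sum. Report costs at both ends of π's confidence interval, and update them when the season turns.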